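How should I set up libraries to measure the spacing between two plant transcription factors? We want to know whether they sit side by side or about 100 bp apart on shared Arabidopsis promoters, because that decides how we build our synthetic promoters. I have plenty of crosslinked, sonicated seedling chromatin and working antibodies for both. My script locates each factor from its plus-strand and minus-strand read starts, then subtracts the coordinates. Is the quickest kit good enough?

Ligate adapters to the purified, sonicated DNA, and pass over any quick kit that uses on-bead tagmentation. Your spacing inherits the errors of both coordinates.

Sonicated fragments span the crosslink, so plus-strand starts fall left of it and minus-strand starts fall right. Tn5 can scatter both kinds onto both sides and favor longer inserts, which blurs the pattern your script needs. The usual 9 bp duplication correction cannot repair that.

Shear short, then elute, reverse crosslinks, purify, end-repair, A-tail, ligate with T4 DNA ligase and index by PCR. Remove dimers while keeping short inserts, and sequence paired-end. Locate each site as (plus-strand mode + minus-strand mode)/2.

This behavior has been examined for few factors, so check yours. Plot both strands around strong, isolated motifs in 200 bp and 2 kb windows. After background subtraction, the fraction of ends on their expected side should approach 1, whereas 0.5 means complete mixing. Estimate your tolerance from summit-to-motif distances and replicates, and call smaller spacings unresolved before designing any promoters.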